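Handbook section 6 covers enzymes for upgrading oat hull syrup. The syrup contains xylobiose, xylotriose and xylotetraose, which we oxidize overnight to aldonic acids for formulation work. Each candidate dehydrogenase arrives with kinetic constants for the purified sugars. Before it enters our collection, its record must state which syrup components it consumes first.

1. Incubate the sugars together, equimolar, with the overnight acceptor system, because constants from purified sugars can understate a preference for longer chains.
2. Sample several times before completion, because full conversion erases differences.
3. Quantify every sugar and acid chromatographically. Each length's total should hold steady, since hydrolysis can imitate preference.
4. Record ln(1 − fA)/ln(1 − fB), where f is fractional conversion. Values above one mean A is favored.
5. Repeat for every candidate, because evidence for this bias is too narrow to predict its size or direction.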